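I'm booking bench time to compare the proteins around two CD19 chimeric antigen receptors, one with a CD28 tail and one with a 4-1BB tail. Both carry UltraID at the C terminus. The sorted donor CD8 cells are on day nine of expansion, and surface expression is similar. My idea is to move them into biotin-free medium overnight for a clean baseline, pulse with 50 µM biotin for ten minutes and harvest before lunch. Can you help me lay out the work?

Primary T cells that have been expanded can need hours in high biotin before UltraID labeling becomes detectable. With a ten-minute pulse at 50 µM, your receptors might look identical simply because neither labeled anything.

Book an overnight slot instead. At 5 p.m., bring the cultures to 500 µM biotin from a water-based stock, hold them at 37°C, and harvest at 9 a.m. with generous washes to protect bead capacity. Drop the biotin-free step, which risks stressing the cells and triggering inflammatory responses. Let untransduced cells and an inert UltraID fusion, matched for activation, define your baseline.

Reserve a few days beforehand for a small trial, because these numbers are provisional and your receptors may need less. Give each culture no supplement, 50 µM or 500 µM for either 2 or 16 hours. Take forward the gentlest setting at which both receptors show strong supplement-dependent streptavidin staining that differs from the inert fusion. Provided viability, CD69 and cytokine release hold steady, use that setting for both receptors and replicate the comparison.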